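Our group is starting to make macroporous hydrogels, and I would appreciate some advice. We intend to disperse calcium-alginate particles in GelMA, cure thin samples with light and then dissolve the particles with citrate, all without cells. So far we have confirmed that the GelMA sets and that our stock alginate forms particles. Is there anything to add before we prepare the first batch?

Yes, reduce the alginate's molecular weight first. Dissolved chains still have to diffuse out, and stock material, which can be 170 kDa, may remain in GelMA after days in citrate.

Aim for about 16 kDa by stirring it at 20 mg/mL, covered, for three days at 80 °C. Dialyze with 3.5 kDa tubing, freeze-dry and make your particles. Leach 1 mm samples for 48 hours in 55 mM citrate in phosphate-buffered saline at 37 °C.

This has not worked uniformly across labs, so confirm that fluorescein-labeled alginate disappears from your sample centers, using unheated material as a control.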